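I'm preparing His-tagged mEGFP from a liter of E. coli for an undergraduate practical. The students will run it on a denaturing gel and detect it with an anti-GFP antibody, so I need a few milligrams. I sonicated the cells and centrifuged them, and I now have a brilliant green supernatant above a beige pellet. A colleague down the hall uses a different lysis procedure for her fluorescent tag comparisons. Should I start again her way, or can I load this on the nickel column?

Go ahead and load it. Sonication misleads when a bright supernatant is used to judge solubility, because fluorescent aggregates can be dispersed into it. That is why someone comparing tags might use gentle B-PER extraction. You simply need to recover protein for a denaturing gel, and sonication suits that job.

1. Keep small samples of the supernatant and pellet so that you can trace any losses.
2. Filter the supernatant, and apply it to the equilibrated nickel column.
3. Wash with low-imidazole buffer, elute with high imidazole, and pool the green fractions, following the resin's instructions.
4. Check purity by SDS-PAGE, measure the concentration, and try one blot before the class.
5. Freeze the protein in aliquots sized for each session.

In your notes, describe the result as protein recovered after sonication. Labs differ on how much the lysis method affects apparent solubility, so if you ever rank tags, check by extracting split cultures both ways. Your present preparation needs no such comparison, and there is no reason to regrow the cells.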